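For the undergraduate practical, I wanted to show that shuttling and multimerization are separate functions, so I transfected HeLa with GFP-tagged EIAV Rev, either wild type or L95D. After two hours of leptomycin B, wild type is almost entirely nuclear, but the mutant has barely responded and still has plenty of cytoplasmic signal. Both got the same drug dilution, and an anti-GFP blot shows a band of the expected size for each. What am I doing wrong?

Probably nothing at the bench. L95D disrupts EIAV Rev's nuclear localization as well as its multimerization, even though it lies far from the known nuclear localization signal (NLS). Leptomycin B only blocks CRM1 export, so a protein still has to enter the nucleus and stay there to accumulate. Your result says little about the mutant's export.

For the class, I'd switch to E109K, locating the position by alignment since strains differ. It localizes normally and multimerizes poorly, though some self-association remains. Use lysine specifically, as alanine there leaves activity intact. For a stronger multimerization defect, use L95D with a C-terminal SV40 NLS before the stop codon, but localization recovers only partly and relies on the added signal, which muddies your lesson. The better characterized HIV-1 Rev multimerization mutants are another option, with export-defective M10 for comparison. Whichever you choose, include a multimerization readout such as co-IP, since localization alone can't show that half of the argument.

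GFP fusions may behave differently, so I'd do one trial with about a quarter of the DNA, imaging at 0, 1, 2 and 4 hours in 10 to 20 nM leptomycin B. Add cycloheximide at 50 µg/ml so that new protein doesn't top up the cytoplasm, and include vehicle and GFP-only wells. Wild type and E109K are normally mostly nuclear already, so check that students could see the shift.

Gradual accumulation suggests slow import, in which case a longer treatment may be enough. Puncta or persistent nuclear exclusion suggest misfolding or failed import, neither of which shows on a blot. Overexpression can promote aggregation, so check whether the dimmest cells respond better. An even spread resembling GFP alone suggests that the roughly 45 kDa monomer is leaking through nuclear pores, which a tandem GFP tag should reduce. If you have a confocal, bleach the nucleus: quick recovery shows that the protein is still getting in.

If time is short, use wild type with and without drug to demonstrate shuttling, and give the students L95D as a puzzle. Fix a spare set of coverslips beforehand in case their transfections fail.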